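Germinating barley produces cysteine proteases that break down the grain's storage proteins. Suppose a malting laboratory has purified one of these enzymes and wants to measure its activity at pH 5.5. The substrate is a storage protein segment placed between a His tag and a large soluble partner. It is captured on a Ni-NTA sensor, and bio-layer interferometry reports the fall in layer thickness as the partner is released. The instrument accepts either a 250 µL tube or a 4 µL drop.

The choice of vessel largely decides whether this measurement is valid. Tubes look attractive because they resist evaporation, but mild acid weakens the tag's binding. Intact substrate leaches into a tube at a few percent per minute, and the instrument cannot distinguish that loss from cleavage. In a 4 µL drop, net loss essentially stops, probably because released protein stays close enough to rebind. Cleaved fragments have no tag and still escape. The final wash and the digestion therefore both belong in drops.

Prepare one buffer for the baseline, washes and enzyme dilution, and shake at 2200 rpm.

1. Take a 30-second baseline in a tube.
2. Saturate the sensor in a drop of substrate, initially trying 14 µM for 60 seconds.
3. Remove excess protein with a 60-second tube wash. The signal will decline moderately, and there is no need to wait for a plateau.
4. Wash for 30 seconds in a fresh drop. The trace should become level once the shift from changing vessels settles.
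5. Exchange that drop for 4 µL of protease.
6. Fit the linear region, roughly 2 to 10 seconds, and calculate rate = −Δsignal/Δtime in nm/s, minus any blank rate measured in a drop.

Never subtract the tube's drift from a rate measured in a drop, since this would remove a loss that is no longer occurring. Compare sensors at equal loading, work where rate is proportional to enzyme concentration, and omit capture antibodies or blocking proteins that could be digested. The tagged fragment leaves a residual signal. Km and kcat require another assay because surface substrate concentration is poorly defined.

Evidence for drop stability is limited to short runs with one substrate family in high salt. Confirm that buffer and inactive enzyme stay nearly flat for your whole measurement, and keep drops under about five minutes. Lower pH or chelators may cause continued loss, in which case another capture chemistry is needed.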